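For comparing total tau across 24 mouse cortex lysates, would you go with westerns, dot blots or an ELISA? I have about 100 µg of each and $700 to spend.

I'd use westerns. They fit your budget, need little sample, and show whether the signal is intact tau or fragments. A commercial ELISA could take most or all of the $700, with little room for a repeat.

Buy one well-validated, phosphorylation-independent antibody that recognizes mouse tau, such as Tau-5. First run a pooled lysate at 1, 2.5, 5, 10 and 20 µg to find the linear range, because tau is abundant and saturates easily. Around 5 µg per lane will probably work.

Run the samples on two 15-well 10% gels, each with 12 samples, a ladder and two lanes of the pool for normalizing between blots. Balance your groups across the gels, then repeat the set. Normalize to a total protein stain and quantify the whole tau cluster at roughly 45 to 65 kDa, since phosphorylation shifts the bands.

Watch for endogenous mouse IgG heavy chain, which runs at 50 kDa, right among the tau bands. A light-chain-specific secondary or a rabbit primary avoids it.

ELISA is the better choice if you need absolute concentrations or expect differences below about 25%. Your samples fit on one plate in duplicate, but confirm mouse reactivity and test dilutions on a strip first. I'd only use dot blots for a much larger series, after showing that the antibody is clean by western.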